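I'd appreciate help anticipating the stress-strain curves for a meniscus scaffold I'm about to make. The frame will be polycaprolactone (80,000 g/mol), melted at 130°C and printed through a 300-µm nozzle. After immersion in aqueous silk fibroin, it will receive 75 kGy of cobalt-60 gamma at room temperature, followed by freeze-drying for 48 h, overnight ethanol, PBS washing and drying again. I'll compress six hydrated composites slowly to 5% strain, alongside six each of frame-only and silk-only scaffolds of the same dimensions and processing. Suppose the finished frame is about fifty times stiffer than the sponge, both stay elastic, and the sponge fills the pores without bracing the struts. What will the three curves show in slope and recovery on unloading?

Reading a modulus from compression assumes a uniform solid with flat faces and little time dependence. A printed lattice containing wet sponge meets these conditions only approximately. Uneven struts may produce an initial toe that occupies part of the 5% range, so a small, consistent preload and a fit to the linear portion are appropriate.

Pore water could also carry load and make the composite seem stiffer. To matter, its pressure would have to rival the frame's stress, which is unlikely during slow compression of an open, freeze-dried sponge. Irradiation and ethanol can alter both polymers, but the stated stiffness ratio and elasticity already describe the finished materials.

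Without bracing, frame and sponge experience the same strain and their loads add. If the sponge has stiffness 1 and the frame 50, the composite is at most about 51, a gain of roughly 2% that is probably smaller than variation between prints.

The composite and frame-only curves should therefore be steep, approximately linear and practically superimposed, while the silk-only curve has about one-fiftieth of their slope. All three should return to essentially zero strain on unloading, perhaps with narrow hysteresis loops from viscoelasticity and water movement, but without appreciable permanent set.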